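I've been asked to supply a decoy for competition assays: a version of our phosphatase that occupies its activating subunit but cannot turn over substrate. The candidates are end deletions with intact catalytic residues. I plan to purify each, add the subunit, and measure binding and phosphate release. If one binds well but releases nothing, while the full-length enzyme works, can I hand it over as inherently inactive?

That label would rest on one way of preparing it. Tailless ExoS catalytic domain binds 14-3-3β and is inactive after mixing, yet works when the two are co-expressed. My phosphatase may or may not follow suit, but neither binding nor the full-length control tells me.

I'll co-express the candidate with its subunit, purify the pair, and assay it beside the mixed version, matching strain, induction, enzyme concentration and subunit excess. A co-expressed catalytically dead mutant will control for contaminants. Any candidate with activity of its own comes off my decoy list.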